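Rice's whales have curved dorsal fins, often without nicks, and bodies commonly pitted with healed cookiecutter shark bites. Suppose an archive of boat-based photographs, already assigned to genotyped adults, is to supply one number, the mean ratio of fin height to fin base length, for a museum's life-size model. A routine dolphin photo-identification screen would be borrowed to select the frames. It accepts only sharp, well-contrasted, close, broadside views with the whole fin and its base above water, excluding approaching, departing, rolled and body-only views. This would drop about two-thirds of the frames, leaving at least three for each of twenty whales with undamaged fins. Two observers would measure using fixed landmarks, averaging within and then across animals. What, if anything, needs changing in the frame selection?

What I get from each photograph is a ratio of two projected lengths. Distance cancels, but angle does not. A whale heading towards or away from the boat has a foreshortened base, which inflates the ratio, while roll changes the apparent height and water over the base hides the landmarks. Those are the frames this screen rejects. Some angular error will remain, but ten degrees off broadside changes the ratio by only about 1.5 percent, which is negligible for a model.

I wonder whether a dolphin screen could select the wrong whales. If it demanded distinctive nicks, it would discard many smooth-finned animals and favour damaged fins. But the stated criteria concern only image quality and viewpoint, so an unmarked fin passes as readily as a notched one. Dropping body-only views loses cookiecutter scars, which could matter if I needed to identify individuals. Here the frames are already assigned to genotyped adults, and a scarred flank without a fin offers nothing to measure.

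Could acceptance depend on fin shape itself? Clearing the water depends on how high the back rises, so a tall fin has no advantage once the base must be visible. Close views may favour approachable whales, but I see no plausible route from boat tolerance to a visibly different adult fin proportion.

Losing two-thirds of the frames sounds costly, yet the sample that matters is twenty animals, each with at least three good views. If individuals varied by, say, ten percent, the standard error would be a little over two percent. Averaging within animals first stops frequently photographed whales from dominating, and fixed landmarks with two observers address the gradual blending of fin into back. Restoring rejected frames would mainly add distortion.

I would use the frame selection unchanged.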